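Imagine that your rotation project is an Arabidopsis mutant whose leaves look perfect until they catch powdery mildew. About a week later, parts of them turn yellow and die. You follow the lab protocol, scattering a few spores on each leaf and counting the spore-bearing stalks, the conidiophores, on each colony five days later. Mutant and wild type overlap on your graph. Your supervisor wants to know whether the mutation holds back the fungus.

Inoculate again at about a hundred conidia per square millimetre, wait seven days, and count conidiophores per square millimetre of leaf. This fungus can only feed on living cells. With few spores, your mutant may respond slowly and weakly, so on day five you were looking at colonies whose food supply was still intact.

At the bench, treat both genotypes together when they are three weeks old, and check the dose with agar-coated coverslips. Stain leaves from at least ten different plants of each with trypan blue. Count mature stalks in five random fields per leaf, each 0.16 square millimetres. What if a field is dead or empty? You keep it, because that may be the very effect you are seeking. The colonies have merged, so divide by the area you examined. Compare plants, then repeat the experiment.

Keep a sparse set too, to tell you whether early growth is normal. And remember that these numbers are lightly tested starting points. Before believing another negative, make sure lesions appeared about three days ahead of your harvest.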